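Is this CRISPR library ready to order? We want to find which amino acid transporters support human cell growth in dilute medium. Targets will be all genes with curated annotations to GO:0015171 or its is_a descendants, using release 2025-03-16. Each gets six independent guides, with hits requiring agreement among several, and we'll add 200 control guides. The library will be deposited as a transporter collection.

Best answer: People will ask about off-target cutting, but agreement among independent guides covers that reasonably well.

Your target list, though, trusts a classification tree as well as the records attached to it. Careful curation of the records can't protect you from a branch attached in the wrong place, because everything on it inherits the wrong description.

You would be buying guides against ionotropic glutamate receptors. Those would waste library space, and any hit among them could be misread as a nutrient uptake route.

Hold the order. GO contains at least one incorrect is_a link: your release lists glutamate-gated ion channels (GO:0004970) under amino acid transporters, though glutamate merely triggers their ion flow. Go through the terms that supply genes and ask whether each means moving an amino acid across a membrane. Exclude GO:0004970 and its descendants, and regenerate the targets from direct annotations. Order once a family tally shows the receptors absent and your known transporters present.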